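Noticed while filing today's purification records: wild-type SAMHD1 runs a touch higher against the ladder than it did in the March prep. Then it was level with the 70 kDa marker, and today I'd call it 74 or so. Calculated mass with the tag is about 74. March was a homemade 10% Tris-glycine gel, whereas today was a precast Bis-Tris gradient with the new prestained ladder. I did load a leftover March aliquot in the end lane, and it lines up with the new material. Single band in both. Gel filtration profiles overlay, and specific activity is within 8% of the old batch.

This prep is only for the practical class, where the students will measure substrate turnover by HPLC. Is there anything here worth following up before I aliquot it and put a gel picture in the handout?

There's nothing to follow up, so go ahead and aliquot it. The March material lining up with the new prep on the same gel settles it. Prestained markers migrate differently between ladders and buffer systems, easily enough to explain 4 kDa, and your gel filtration and activity results agree.

Use today's picture in the handout, name the ladder and gel type, and label the band as tagged SAMHD1, about 74 kDa. Take the marker sizes from the manufacturer's chart for your running buffer, since they can differ from the Tris-glycine values. Snap-freeze single-use aliquots, with a few spares for the class, and store them at minus 80.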